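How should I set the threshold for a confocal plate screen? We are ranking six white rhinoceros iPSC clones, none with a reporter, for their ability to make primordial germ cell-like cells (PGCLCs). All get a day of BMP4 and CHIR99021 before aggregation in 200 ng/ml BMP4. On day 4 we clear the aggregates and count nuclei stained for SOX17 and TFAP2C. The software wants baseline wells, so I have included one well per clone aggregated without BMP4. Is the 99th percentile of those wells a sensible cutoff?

Your baseline wells receive BMP4 and a WNT agonist the day before aggregation. After that treatment, some lines make the most PGCLCs with no further BMP4, and fewer as the dose climbs. Your cutoff would force those wells to read about 1% positive whatever they contained, and your best clone could rank last. Treat them as a possible production condition.

1. Preinduce for 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Extending this or adding activin A can lower induction.

2. Seed 6,000 cells per well in Advanced RPMI 1640 containing 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplement with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic).

3. Give every clone a BMP4 series, such as 0, 20, 60 and 200 ng/ml, with as many wells at zero as at any other dose. Be prepared for the peak to sit at zero.

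4. Take thresholds from identically stained undifferentiated cells, and check aggregate background by omitting the primary antibodies. Never threshold on, or subtract, the stained BMP4-free wells.

5. Where induction stays weak, drop additives singly before increasing anything. Losing IWR1 or forskolin is likely to hurt, while bpV may matter little. Check this at the dose you select.

6. Rank each clone at its own best dose, using both day 4 percentage and yield, which is positive fraction multiplied by live cells per aggregate. Get live counts from sister wells. Confirm POU5F1 and NANOS3 expression and reduced SOX2 as well. If you need living cells, sort for CD9 and ITGA6 together and stain a sample, since half or more may be other cells.

Support for leaving BMP4 out is narrow, which is why each clone needs its own repeated series. Success at zero would show neither that specification is independent of BMP nor that the cells can make gametes.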